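Does a silent cell lack the ability to respond?

In sparse neuronal labelling, a dilute genetic driver switches on a fluorescent reporter. A dilution suited to the hippocampus can leave cerebellar Purkinje cells dark, probably because they need more driver to trip the switch.

Likewise, stripes of a guidance protein repel one population of embryonic neurons while another seems indifferent. On fivefold stronger stripes, the second population accumulates. Both tests were pitched for the easier responder.

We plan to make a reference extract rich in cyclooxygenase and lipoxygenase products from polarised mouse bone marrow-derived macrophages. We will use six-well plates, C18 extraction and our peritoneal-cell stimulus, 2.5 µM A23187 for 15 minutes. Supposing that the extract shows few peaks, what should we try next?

Again, an input is inherited from other cells and may fall short.

| Role | Labelling | Stripes | Extract |
|---|---|---|---|
| Easy responder | Hippocampus | First population | Peritoneal cells |
| Inherited input | Dilution | Coating dose | Ionophore pulse |
| Apparent failure | Darkness | Indifference | Few peaks |

You could therefore discard a useful source of mediators. A23187 can stimulate these macrophages weakly, but here the supported alternative is another stimulus, whose advantage may partly reflect longer exposure.

Try ready-made, sterile-filtered Staphylococcus aureus-conditioned medium at 1% for 3 hours at 37 °C, in PBS with 1 mM calcium chloride. It can give substantially more products, but not every lab agrees. Before scaling up, check viability and compare the yield with ionophore, broth-only wells and a cell-free blank.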